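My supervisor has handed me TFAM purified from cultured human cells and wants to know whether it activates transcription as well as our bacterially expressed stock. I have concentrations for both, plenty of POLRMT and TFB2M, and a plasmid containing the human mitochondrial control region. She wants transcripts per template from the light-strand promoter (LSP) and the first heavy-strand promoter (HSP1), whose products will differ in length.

Labeling a primer solves the length problem and lets me keep all four NTPs plentiful. However, I will count only primed RNA, so the primer is my biggest decision.

I want the RNA trimer covering +1 to +3, with the label in its 5′ phosphate. Three identical bases make me nervous about slippage, but pairing is a bad guide here. It is the dinucleotide that slides, and it can also add the +4 nucleotide ahead of turn, leaving a dead end. That product is the same +2 to +4 trimer I might have bought as an anchored primer, and it works poorly when supplied directly too. The ranking is qualitative and rests on LSP, although the +1 to +3 trimer also serves at HSP1. I will check it on both.

My order of work is as follows.

1. I will amplify templates with about 50 bp upstream for LSP, and about 115 bp upstream and at least 95 bp downstream for HSP1. Trimming HSP1 downstream could hide about half the activation.
2. I will offer the primer just the repeated nucleotide, watching for a slippage ladder. A separate tube gets just the +4 nucleotide and should show efficient one-base extension.
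3. Because that could still be a dead end, I will confirm run-off length by denaturing PAGE with all four unlabeled NTPs.
4. Using roughly 100 nM template and 1 µM each of POLRMT and TFB2M, I will add primer until yield levels off, always in excess over product.
5. I will titrate each TFAM stock across the likely optima, near 300 nM for LSP and 1 µM for HSP1. These may shift with my templates, and overshooting inhibits.
6. I will sample during linear accumulation, probably at 5–15 minutes, and stop the gel before free primer runs off.
7. I will multiply total primer concentration by run-off counts over total lane counts, then divide by template concentration. Activated LSP should give roughly 5–10 transcripts per template.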